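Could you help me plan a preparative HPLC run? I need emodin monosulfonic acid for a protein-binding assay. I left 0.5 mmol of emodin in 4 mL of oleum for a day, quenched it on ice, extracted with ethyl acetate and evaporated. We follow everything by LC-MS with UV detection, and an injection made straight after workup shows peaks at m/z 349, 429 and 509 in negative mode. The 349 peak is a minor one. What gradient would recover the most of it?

Hold off on the gradient, because the heavier compounds can still become your product. Sulfonation is reversible. Out of oleum, di- and trisulfonated emodin shed all their extra sulfonic acid groups in about three hours in acetonitrile/hexane at room temperature. No disulfonated isomer persists, so collecting today's small peak would waste most of your material.

1. Stir the entire crude in acetonitrile/hexane. Do not neutralize or rigorously dry it, since leftover acid and water may drive the change.
2. Add an inert internal standard, and sample at zero, one and three hours. Include both layers and any solid, so that a compound changing phase does not fool you.
3. Inject each sample promptly. Divide the product's UV area by the standard's, accounting for all phases, and check that it rises. Raw ion counts are not mole fractions.
4. Watch m/z 269 for emodin, which would mean the loss has gone too far.
5. When 429 and 509 have gone, purify on silica with 10:1 ethyl acetate/ethanol.

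Expect essentially one monosulfonic acid. Its mass cannot locate the substituent, so send it for two-dimensional NMR.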